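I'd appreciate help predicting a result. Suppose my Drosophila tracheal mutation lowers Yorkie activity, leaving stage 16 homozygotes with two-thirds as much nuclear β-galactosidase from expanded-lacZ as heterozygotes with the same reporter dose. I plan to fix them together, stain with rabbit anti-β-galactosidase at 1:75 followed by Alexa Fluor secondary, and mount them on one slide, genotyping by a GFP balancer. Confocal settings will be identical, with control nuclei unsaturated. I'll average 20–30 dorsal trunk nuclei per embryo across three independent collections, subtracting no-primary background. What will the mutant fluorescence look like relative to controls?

I'll follow the embryos through the procedure, looking for anything that treats the genotypes differently or adds signal unrelated to β-galactosidase. Bleach removes the chorion, heptane lets formaldehyde reach the embryo, and fixation masks some epitopes, but in a shared tube those losses should be proportional. Methanol, if used for devitellinization, can also destroy GFP fluorescence, so I'd detect the balancer with a non-rabbit anti-GFP in a well-separated channel. Detergent and washes shouldn't extract a large, crosslinked nuclear protein, and the cuticle mainly obstructs antibodies at stage 17.

Could the primary at 1:75 flatten the difference? Antibody excess fills the available epitopes, so fewer epitopes still give less signal. My more realistic concern is nonspecific binding, because rabbit sera can stick to the tracheal lumen, and a no-primary control captures only autofluorescence and secondary background. However, nuclear outlines in confocal sections should largely exclude the lumen. Even residual background equal to 20% of the specific control signal would only move the ratio from 0.67 to 0.72. It would have to equal the whole specific control signal to halve the apparent reduction, which is unlikely if the nuclei stand out clearly.

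That leaves the mountant and coverslip. The mountant affects dye brightness, bleaching and signal loss with depth, while the coverslip can flatten embryos. Both genotypes share these conditions, and the dorsal trunk is fairly superficial, so I see little room for bias if I measure the trunk nearest the objective.

I therefore expect mutant nuclei to be clearly stained but dimmer, at about two-thirds of the heterozygous control intensity, perhaps slightly higher because of residual background. Individual embryos may overlap, but the averages should show a drop of roughly 30–35%.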